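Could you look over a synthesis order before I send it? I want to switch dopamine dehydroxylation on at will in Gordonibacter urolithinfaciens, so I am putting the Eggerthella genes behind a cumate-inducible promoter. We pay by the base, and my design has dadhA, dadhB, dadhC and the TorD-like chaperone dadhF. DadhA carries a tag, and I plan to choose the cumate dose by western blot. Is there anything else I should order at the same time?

Order the rest of the cluster. A new promoter changes when the enzyme is transcribed, but the enzyme still needs its partners, and gene labels identify those poorly. Your design lacks four required genes: the helicase-domain gene dadhD, the hypothetical gene dadhE, and the membrane ferredoxins dadhG and dadhH. The predicted anchor you kept, dadhC, is individually dispensable.

1. Put all of dadhA–I in the inducible construct. Check gene orientation, and confirm by RT-qPCR that the accessory genes are transcribed.
2. Build the natively regulated cluster, including dadR and dadS, as your benchmark. Cumate control works for related enzymes and may replace dadR, but you cannot assume it replaces dadhD.
3. Choose the dose by measuring m-tyramine with LC–MS/MS. A blot can show plenty of DadhA that does nothing.
4. Save the blot for troubleshooting. No band points toward regulation or dadhD, whereas a band without product suggests faulty maturation or electron transfer.
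5. Shorten the construct only once it works, removing genes singly and then retesting any combined removals.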